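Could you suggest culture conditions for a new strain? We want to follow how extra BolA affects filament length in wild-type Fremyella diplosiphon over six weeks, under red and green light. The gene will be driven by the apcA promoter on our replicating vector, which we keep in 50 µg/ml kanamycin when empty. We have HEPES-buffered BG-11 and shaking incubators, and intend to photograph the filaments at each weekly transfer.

The choice I'd think hardest about is the strength of selection, because your plasmid links drug resistance to a protein that cells tolerate only within limits. Whenever those travel together, raising the drug probably gives an advantage to cells with more plasmid, and these also make more of the protein. A concentration that is comfortable with the bare vector can then be fatal.

For you, that means kanamycin and BolA. At your customary concentration the overexpressor will lyse, and even a fivefold cut won't save it. Filaments breaking up as their cells die could also pass for the very change in length you hope to measure.

Go down more than tenfold, to 3.5 µg/ml, and regard that as the likely upper limit. Keep a second flask near 2. Suitable plate doses aren't established, so include some low-dose plates when selecting transformants.

Don't let one healthy flask persuade you to go higher. A dose about four times the sustainable one can support growth at first, so judge over several transfers. Each week, centrifuge a sample: blue or pink liquid above the pellet means cells are bursting. Run untransformed cells too, and if they survive, rely on early passages and frequent plasmid checks. For the photographs, put the empty-vector strain on the same low dose, and verify by immunoblot that BolA is elevated under each light color.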